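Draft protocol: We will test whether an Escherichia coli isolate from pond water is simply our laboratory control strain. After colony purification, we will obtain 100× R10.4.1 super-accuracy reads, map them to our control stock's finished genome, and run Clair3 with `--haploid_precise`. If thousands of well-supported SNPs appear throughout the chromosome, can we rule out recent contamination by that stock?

Comments: Sequencing error will occur to most readers, but reads of this accuracy and depth would not produce thousands of well-supported substitutions.

The count does pass through an all-or-nothing filter, and these undercount atypical positives. Requiring the marker RORγt similarly misses Thetis immune cells that express little of it. Clair3's option can drop real SNPs mislabelled heterozygous, so close comparisons need a second caller.

To mislead you, however, the losses must be able to change the decision. You are comparing one isolate directly with the reference, so restoring dropped SNPs could only enlarge an already decisive distance.

1. Map and call as drafted.
2. Apply your routine filters.
3. If thousands of dispersed SNPs remain, report a different strain.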